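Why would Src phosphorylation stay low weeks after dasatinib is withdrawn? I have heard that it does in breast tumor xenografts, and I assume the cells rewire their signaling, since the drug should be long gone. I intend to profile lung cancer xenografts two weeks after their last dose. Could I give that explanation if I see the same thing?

The decrease does last one to three weeks in resistant triple-negative breast xenografts, but its cause is unsettled. Residual drug might keep inhibiting the kinases, or protein abundance or cell composition might change. Measure dasatinib in the tumor before saying it is gone.

Keep your late lung tumors and blot a few beside size-matched vehicle tumors for phosphorylated and total Src (Y419) and one substrate. If the totals fall in step, suspect abundance or composition. If nothing falls, sample within hours of dosing. If the phospho-to-total ratios fall, go ahead and profile.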